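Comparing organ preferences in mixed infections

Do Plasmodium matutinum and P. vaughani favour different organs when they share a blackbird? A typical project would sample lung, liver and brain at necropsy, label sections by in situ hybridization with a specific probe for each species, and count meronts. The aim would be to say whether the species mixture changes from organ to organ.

Specific species probes can together label fewer meronts than a genus probe in co-infected blackbirds. An apparent organ preference could therefore reflect uncounted meronts. Whether these lack the targets or are poorly detected remains undecided.

For every organ, flank the two species sections with genus sections and count matching regions, obtaining A, B and genus mean G. With plentiful meronts and agreement, use A/(A + B). Where the sum consistently falls short, leave 1 − (A + B)/G unassigned and bracket the first species between A/G and 1 − B/G. This starting approach assumes near-complete genus labelling and is unproven in tissue. Claim an organ difference only where the ranges clearly separate.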